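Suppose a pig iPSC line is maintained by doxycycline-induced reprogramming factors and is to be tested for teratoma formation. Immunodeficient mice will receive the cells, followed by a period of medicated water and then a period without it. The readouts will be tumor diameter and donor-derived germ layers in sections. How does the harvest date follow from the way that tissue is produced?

Sections can show only the tissue remaining at harvest, which is whatever grew during induction plus the net change afterward. A long wait assumes that this change won't be negative. With doxycycline-dependent pig cells it can be: even after seven induced weeks, tumors can shrink within days, losing roughly half their diameter in a week. Because that is anecdotal and known for a single line, you must measure the direction in yours, often enough to act. Therefore, grow tumors on doxycycline, measure daily after withdrawal, and harvest within about a week if they are shrinking.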